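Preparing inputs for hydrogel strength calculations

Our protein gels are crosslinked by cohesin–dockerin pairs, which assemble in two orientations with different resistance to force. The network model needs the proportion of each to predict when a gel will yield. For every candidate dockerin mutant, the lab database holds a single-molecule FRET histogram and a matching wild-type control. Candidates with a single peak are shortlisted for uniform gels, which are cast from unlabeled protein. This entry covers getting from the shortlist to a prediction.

Do not enter a missing peak as zero. A dye, including a terminal one, can disfavor one orientation and make a weak mutation look complete. The model could then omit the gel's most common crosslink. Step 5 matters most.

1. Model the dye in both orientations. Prefer sites clear of both interfaces and the substitutions, because its surroundings change when the dockerin turns around.
2. Set up single-molecule pulling with site-specific tethers and a known marker domain on each partner. Retain only traces showing both markers unfolding, to exclude nonspecific attachments.
3. Assign orientations from complete traces, because unfolding of a stabilizing domain can make a strong complex rupture at low force. Validate the assignments by confirming that fractions are independent of speed and that mutations against opposite orientations move them in opposite directions.
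4. Compare wild-type fractions from pulling and FRET. An undersized FRET peak warns that mutations against that orientation will look too successful. Two visible peaks establish only that both orientations survive labeling.
5. Pull on each shortlisted mutant both labeled and unlabeled, ideally beside both forms of wild type. Dye and mutation effects may not be additive, so a wild-type control cannot clear a mutant.
6. Turn each fraction f into odds, f/(1−f). Divide labeled by unlabeled odds to obtain dye bias, and unlabeled mutant by unlabeled wild-type odds to obtain the mutation's effect. Evidence across complexes is thin, so never reuse another pair's ratio as a correction.
7. Run the network model with the unlabeled mutant's fraction, since that protein forms the gel. Vary the pulling contact time first, because freshly formed bonds may not represent an aged gel. Relocating the dye gives a further check.

While measurements are pending, report predictions spanning nearly zero to nearly the wild-type fraction. Use FRET values directly only for the same labeled protein under similar conditions, or where labeling is known to leave that variant's populations unchanged.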